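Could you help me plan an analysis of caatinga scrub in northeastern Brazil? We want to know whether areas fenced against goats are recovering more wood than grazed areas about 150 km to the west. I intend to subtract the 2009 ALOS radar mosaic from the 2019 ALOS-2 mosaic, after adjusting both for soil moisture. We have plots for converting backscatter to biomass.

Your two groups may lie under different satellite paths. In southern African woodland, differencing these mosaics can produce path stripes resembling biomass change, and the sensors can differ by about 1 dB. Practical experience is that moisture leaves some of that sensor difference unexplained, so check for both problems in your scrub.

Use 2007–2010 and 2016–2019. First remove the sensor offset measured at stable sites away from wetlands, steep slopes and your exclosures.

At one hectare, calculate 100 × (late − early) / (early × years elapsed) in linear power for every year pair. In overlapping windows, split each map by acquisition interval. Flag segments whose change quartiles, or wooded fraction above the overall median change, fall outside the window's 10th–90th percentiles. Mask areas flagged by most windows, and average each period with surviving pair counts as weights.

Such screening is usable, though not proven better than plain averaging or your moisture adjustment. Run those too, and compare fenced with grazed land using the version that best suppresses stripes and change at held-out stable sites while retaining known clearings.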